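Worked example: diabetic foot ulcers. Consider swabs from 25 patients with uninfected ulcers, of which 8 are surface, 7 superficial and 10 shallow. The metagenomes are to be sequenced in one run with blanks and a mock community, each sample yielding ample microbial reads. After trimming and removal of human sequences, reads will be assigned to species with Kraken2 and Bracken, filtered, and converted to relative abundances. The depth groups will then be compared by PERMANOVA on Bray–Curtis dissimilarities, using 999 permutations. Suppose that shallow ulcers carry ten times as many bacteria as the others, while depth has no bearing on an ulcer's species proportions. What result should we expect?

I'll start with what the readout responds to. Sequencing samples the DNA in each library, and converting the counts to relative abundances removes the total. An ulcer with ten times as many bacteria in the same proportions therefore gives the same expected profile. Bray–Curtis can respond to totals when given raw counts, but here every sample sums to one.

Could load get back in indirectly? Reagent DNA makes up a larger share of a sparse sample, so the surface and superficial swabs could share a contaminant signature that is diluted in the shallow ones. To matter, that share would have to compete with the usually large differences between patients. Ulcers are generally well colonised even when uninfected, every sample gives ample microbial reads, and the blanks would expose substantial contamination. I expect a small contribution. Likewise, more human DNA in the lighter samples would cost microbial reads, but with ample reads remaining it would mainly affect rare species, which carry little weight in Bray–Curtis.

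I also wonder about spread, since PERMANOVA can react to unequal dispersion even when group centres coincide. But if depth has no bearing on proportions, it doesn't affect their biological variability either. That leaves slightly greater technical noise in the lighter samples, which should be minor beside patient variation, and groups of 8, 7 and 10 are close enough to balanced to limit the sensitivity. With no compositional effect, the depth labels are essentially interchangeable.

I therefore expect a non-significant result, with overlapping groups in an ordination, a pseudo-F near 1 and an R² of roughly 0.08, the chance expectation of 2/24 for three groups and 25 samples. There remains the usual 5% or so chance of p falling below 0.05. The tenfold difference in load will go undetected, and showing it would take an absolute measure such as 16S qPCR on standardised swabs.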